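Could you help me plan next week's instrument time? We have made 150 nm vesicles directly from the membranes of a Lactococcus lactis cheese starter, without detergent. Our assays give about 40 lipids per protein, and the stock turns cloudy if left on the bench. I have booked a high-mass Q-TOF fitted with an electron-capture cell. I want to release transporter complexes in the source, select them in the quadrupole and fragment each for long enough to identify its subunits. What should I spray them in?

Use 500 mM ammonium acetate with 5% (v/v) plain glycerol, at about 300 μg/mL total protein, after cleanup on a 100 kDa filter.

You would normally remove glycerol, and liposome recipes would have you add a strong supercharger such as 3-nitrobenzyl alcohol. Those recipes must disperse up to 1,000 lipids per protein. At your 40, glycerol's mild supercharging should be enough for release. It also stabilizes membranes, which matters because that cloudiness suggests aggregation, and a clog would cut your fragmentation short.

Spray from uncoated 4–5 μm emitters with a platinum wire, starting at 1.2–1.5 kV. Keep collision energy low for surveys and raise the cone voltage gradually, since complexes must be free before they reach the quadrupole. Then isolate each one and combine electron capture with collisional activation.

The 5% figure rests on limited Orbitrap experience, so check it on your Q-TOF. Run aliquots with and without glycerol, holding settings, tip size and tip position constant. You want more resolved complexes and a signal that outlasts your longest acquisition.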